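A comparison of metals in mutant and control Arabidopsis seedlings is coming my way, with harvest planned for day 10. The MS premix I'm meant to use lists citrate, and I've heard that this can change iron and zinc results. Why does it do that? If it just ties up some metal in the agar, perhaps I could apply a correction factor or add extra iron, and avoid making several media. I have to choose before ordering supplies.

How citrate produces these changes is unknown, so binding in the agar is only a possibility. What I can rely on is the effect itself. Iron in 10-day seedlings goes down as citrate goes from 0 to 100 µM, and citrate can give a mutant a clear zinc deficit at an age when it would otherwise show none clearly.

That is enough to decide. A single correction factor assumes that both genotypes respond alike, and they need not. Extra iron would introduce another variable without telling me what citrate does to my comparison. Varying citrate directly answers that, whatever the mechanism.

I'll make one batch of MS from its component salts and give three portions 0, 50 and 100 µM citrate, correcting each to pH 5.7. Mutant and control will grow on all three and on the premix. I'll sample in triplicate at day 10, add a harvest near day 13 to catch a later deficit, and fit a genotype-by-citrate interaction for each age.

If the ratios between genotypes stay put everywhere, the premix stays too. If they vary with citrate, I'll describe a conditional phenotype. I'm ordering the salts.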